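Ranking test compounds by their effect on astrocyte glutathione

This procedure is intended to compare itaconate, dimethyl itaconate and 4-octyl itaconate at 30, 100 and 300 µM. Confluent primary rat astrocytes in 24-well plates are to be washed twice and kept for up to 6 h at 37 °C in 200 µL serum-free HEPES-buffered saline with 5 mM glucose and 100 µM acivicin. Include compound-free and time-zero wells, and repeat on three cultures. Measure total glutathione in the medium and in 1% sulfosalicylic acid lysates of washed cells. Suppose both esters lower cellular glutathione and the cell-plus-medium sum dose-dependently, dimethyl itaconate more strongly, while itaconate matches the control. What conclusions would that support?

Your glutathione starts almost entirely as intracellular GSH, and with no amino acids supplied, little more will be made. Some is exported, but acivicin blocks its breakdown by gamma-glutamyl transpeptidase, so it remains countable in the medium. Some may oxidise, but a total glutathione assay recovers GSSG. Neither export nor oxidation to GSSG would therefore lower your sum.

Could damaged cells explain the loss? Leaked glutathione would appear in the medium, so lysis alone would lower the cellular value while largely preserving the sum. Cells lost during the final wash would escape both measurements, but detachment would have to be about as extensive as the deficit, which should be obvious under the microscope. I would check the monolayers and LDH release at 300 µM, without expecting this to explain the whole dose response.

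The likeliest destination is a thioether conjugate. Both esters are Michael acceptors, and their glutathione adducts are invisible to the usual recycling assay. Even 30 µM supplies 6 nmol per well, against a rough estimate of a few nanomoles of glutathione, so there is enough compound. Could that reaction simply be happening in your samples? Washing removes most ester, and sulfosalicylic acid suppresses thiolate chemistry, making appreciable loss after lysis unlikely. Exported GSH could react in the medium and contribute to the lower sum, but that would not explain the cellular fall.

You could conclude that both esters deplete astrocyte glutathione dose-dependently, with dimethyl itaconate more effective than 4-octyl itaconate at equal applied concentrations, and itaconate having no detectable effect over 6 h. The falling sum supports consumption beyond mere export, most probably by conjugation, although identifying the adducts would take LC-MS. The ranking combines uptake, hydrolysis and reactivity, so it does not show that itaconate made inside cells is inert, but it does show that the esters are poor substitutes for added itaconate on this endpoint.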